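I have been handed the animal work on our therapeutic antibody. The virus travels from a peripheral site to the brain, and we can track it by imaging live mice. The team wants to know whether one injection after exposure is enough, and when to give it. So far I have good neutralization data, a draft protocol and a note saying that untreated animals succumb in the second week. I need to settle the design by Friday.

What would convince me that one injection is enough? Outliving the controls would not, because an antibody that just buys time achieves that too. Nor would a dark brain scan, as virus could still be multiplying where it went in. My biggest decision is therefore duration. Even immunocompetent mice can die over two months after infection, so I will ask for four months or more.

I need imaging to tell me when the nervous system is invaded, then separate dosing groups before and after that point. I expect the early groups to fare best. There is slight evidence of exceptions, and labs do not all see the same thing, so I will check timing and relapse with our own virus, antibody and dose.

I also need the half-life, which gives me the fraction left as 0.5^(days since dosing/half-life). If it were 13 days, I would have about half at two weeks and a third at three. Virus can break through in that interval, and getting past it will not put a mouse in the clear. I will keep scanning each animal's inoculation site, spine and brain, treating any growing brain signal as notice that illness may be days away.

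How will I know whether the host is taking over? I will treat mice lacking adaptive immunity alongside normal ones. Matching rebound times would suggest that it is not. I also want an Fc-disabled antibody that neutralizes equally well, since our potency figures say nothing about effector functions that survival may require.

At the end, survivors get quantitative RT-PCR. The camera can overlook burdens under about 10,000 transcripts per microgram of brain RNA, and RNA can linger for months in healthy animals.

Six mice per arm could leave even a large difference uncertain, so I will do a power calculation. My conclusions will cover only a single dose without vaccine, and will offer no reason to postpone prophylaxis in people.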